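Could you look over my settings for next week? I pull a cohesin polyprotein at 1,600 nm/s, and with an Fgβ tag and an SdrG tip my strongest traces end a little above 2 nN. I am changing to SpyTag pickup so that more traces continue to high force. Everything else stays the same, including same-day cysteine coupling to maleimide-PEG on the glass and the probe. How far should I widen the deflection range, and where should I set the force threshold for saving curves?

The usual move is to widen the range and raise the threshold, assuming that covalent tethers hold at least as much as reversible ones. That overlooks the anchors, and it could discard most of your good curves.

A fresh maleimide adduct gains strength when its succinimide ring hydrolyzes, which pulling accelerates. Your SdrG tip probably benefited from being loaded repeatedly. Each SpyTag tether gets just one pull, so expect your top forces to fall.

Leave the range and cantilever alone, and save curves by their unfolding fingerprint and single final break. Spend the first session measuring where they detach, since there is little evidence on this and no standard figure for the loss. Compare medians and upper percentiles with your old data at equal loading rates, because the largest value depends on how many curves you collect.

For maximum force, keep Fgβ/SdrG. If you need SpyTag, try a mildly alkaline incubation of both probe and glass after coupling. Adopt it only if the cohesins still unfold normally and detachment forces exceed those of an untreated preparation.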